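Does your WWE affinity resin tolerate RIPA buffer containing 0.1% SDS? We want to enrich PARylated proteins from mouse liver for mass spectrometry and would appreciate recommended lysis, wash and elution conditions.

RIPA with 0.1% SDS is likely to work, as WWE pulldowns generally tolerate mixed detergents, but I can't confirm the specification for your particular resin. Check its datasheet and compare a small pulldown with SDS-free buffer. These are reasonable starting conditions:

1. Homogenize 50 mg of snap-frozen liver in 1 mL of cold 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Include protease inhibitors, 10 µM olaparib and 10 µM PDD00017273, since PAR is both made and degraded during lysis.
2. Clear at 16,000 g for 15 minutes, avoiding the fat layer.
3. Rotate 2 to 5 mg of protein with about 20 µL of settled resin for two to four hours at 4 °C.
4. Wash three times in lysis buffer, then four times in detergent-free buffered saline, changing tubes once.
5. Elute in 5% SDS with 50 mM TEAB and digest using S-Trap or SP3. To map Asp/Glu sites, use neutral 0.5 M hydroxylamine, which leaves a 15.011 Da tag.

Blot input, flow-through and eluate for PAR. If binding is poor, dilute the lysate fivefold in buffer lacking SDS and deoxycholate. Include a binding-deficient resin or PARG-treated control prepared without PARG inhibitor, and treat hits as candidates, because noncovalent PAR binders also copurify.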